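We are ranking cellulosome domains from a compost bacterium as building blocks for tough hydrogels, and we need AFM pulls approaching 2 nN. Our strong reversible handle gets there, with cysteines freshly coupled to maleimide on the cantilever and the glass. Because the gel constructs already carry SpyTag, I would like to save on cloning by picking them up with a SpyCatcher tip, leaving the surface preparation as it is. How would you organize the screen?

Budget for the cloning, because SpyCatcher pickup may leave you short of 2 nN. Your current handle releases and lets the anchors be stretched again, which probably strengthens them through hydrolytic ring opening. A permanent connection gets just one pull, on weaker, ring-closed adducts.

This explanation is unconfirmed, so try one candidate with both handles at similar loading rates and compare upper-percentile detachment forces. If SpyCatcher falls short, screen with the reversible handle. Alternatively, replace maleimide or pre-hydrolyze its adducts on both cantilever and glass, then verify protein folding and force reach.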